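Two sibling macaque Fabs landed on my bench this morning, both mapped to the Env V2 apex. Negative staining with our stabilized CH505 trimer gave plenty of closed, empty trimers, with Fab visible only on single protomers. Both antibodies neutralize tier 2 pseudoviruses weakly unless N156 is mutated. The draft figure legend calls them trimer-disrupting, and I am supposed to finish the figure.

That legend is premature. These Fabs may simply need occluded-open Env, where V2 becomes accessible without the trimer separating. Their improved potency without N156 is my cue to order N156Q in the same stabilized background, with N160 untouched. Intact complexes could then become easy to see, though precedents are few. Losing N156 sometimes costs PGT145 recognition and native shape, so a binding test precedes that column, and EM must show intact trimers before Fab goes in. My controls will be the mutant alone and the parent with Fab.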